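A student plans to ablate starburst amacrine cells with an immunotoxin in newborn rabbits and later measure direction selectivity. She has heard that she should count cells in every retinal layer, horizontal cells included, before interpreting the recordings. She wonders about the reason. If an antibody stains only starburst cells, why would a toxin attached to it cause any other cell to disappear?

The mechanism is unsettled, but the loss itself is established. In developing ferret retina, a starburst-directed immunotoxin depletes horizontal cells as severely as its target while most ganglion cells survive. One possibility is that living cells take up a conjugate whose antibody does not stain them after fixation. Another is that horizontal cells die because starburst cells are gone, in which case better targeting would not save them.

Counting detects the loss under either explanation. For rabbit, assume neither a clean lesion nor the ferret pattern. Compare treated and saline sections at matched eccentricity, count starburst cells, ganglion cells and photoreceptors, and measure retinal thickness. Above all, include calbindin and calretinin, and count the labeled cells at the outer limit of the inner nuclear layer, where horizontal cells sit. Markers for the other three classes miss their disappearance.

The student should reserve sections from every recorded group for this survey and, by default, ascribe altered direction selectivity to the treatment.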